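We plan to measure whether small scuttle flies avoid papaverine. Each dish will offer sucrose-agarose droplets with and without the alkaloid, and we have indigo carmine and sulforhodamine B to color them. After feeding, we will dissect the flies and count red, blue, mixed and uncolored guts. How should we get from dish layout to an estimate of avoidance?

The pairing to notice is papaverine with indigo carmine. In Drosophila assays on sucrose-agarose, papaverine food appears to make this blue less visible over time. Whether that extends to scuttle flies is not established.

Let S flies eat only plain food, P only papaverine food, and M both. Avoidance among feeders is (S − P)/(S + P + M). Now suppose the papaverine food is blue and its color becomes undetectable. The P flies look empty and the M flies look like plain feeders, so the index becomes (S + M)/(S + M), or complete avoidance. Averaging with equally many unaffected, dye-reversed dishes would remove only half that error.

The way around this is to keep the blue out of the papaverine. Color is then confounded with food, so dye preference needs its own estimate, from dishes offering red sucrose against blue sucrose. Use those dishes also to confirm that both colors show in your species. For all test dishes, mix 0.5 mg/mL sulforhodamine B into the papaverine food and 0.25 mg/mL indigo carmine into the plain food.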